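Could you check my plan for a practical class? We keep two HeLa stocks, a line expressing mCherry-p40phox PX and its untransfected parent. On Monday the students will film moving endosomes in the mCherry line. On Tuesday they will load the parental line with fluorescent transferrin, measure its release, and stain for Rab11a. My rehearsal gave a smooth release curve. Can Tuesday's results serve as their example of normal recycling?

Yes, go ahead. An expressed PX probe can sequester PI3P and scatter the central Rab11a compartment without slowing transferrin release, which would matter if you used Monday's cells to demonstrate normal recycling. Tuesday's cells are the parental stock and contain no probe, so that concern does not apply.

Have the students load for 45 minutes, wash, and chase with excess unlabelled transferrin. They should subtract background, divide each reading by the starting signal, and read off the time at which half remains. The Rab11a images can accompany that curve as planned.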